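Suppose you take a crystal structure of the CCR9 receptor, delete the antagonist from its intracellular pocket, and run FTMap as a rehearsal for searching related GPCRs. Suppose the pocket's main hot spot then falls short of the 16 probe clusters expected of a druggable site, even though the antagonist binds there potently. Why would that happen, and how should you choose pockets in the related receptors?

Begin with what is counted. FTMap places small organic probes around a rigid, water-free protein and retains a limited number of favorable clusters for each probe type. Places where clusters overlap are hot spots, ordered by how many they contain. The threshold of 16 ties that count to druggability in soluble proteins.

It does not transfer reliably to GPCRs. A sizeable minority of their real allosteric pockets fall short, including this one, and some hold only about ten clusters.

The cause is unsettled. Because the supply of clusters is limited, competing sites and adjacent hot spots may divide it. Alternatively, a pocket may suit few probe types when rigid and dry. Under the first explanation, a real site could lose clusters yet remain near the top of its structure's list. Under the second, ranking could miss it too. The case for ranking therefore rests on experience: known interior sites usually place in the top three, mostly in crystals solved with their modulator.

That leads to this procedure:

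1. Map each seven-helix domain with FTMap and FTSite.
2. Retain pockets holding FTMap hot spot 0, 1 or 2, or matching any of FTSite's first three sites.
3. For every pocket, add together counts from hot spots centered less than 5 Å apart. Rerank and admit new top-three pockets. This rescues some known sites, without yet being shown to find new ones.
4. Put aside natural-ligand and lipid sites, which can lead the list.

To check the rehearsal, map a druggable soluble protein alongside CCR9. A control below 16 calls for reviewing the setup. A passing control with a failing pocket shows that the cutoff is unsafe, but cannot choose between the explanations. If neither program ranks the known pocket in its top three, bring in a further method.

In the related receptors, pursue candidates that reach 16, keep top-three interior pockets that do not, and test both experimentally.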